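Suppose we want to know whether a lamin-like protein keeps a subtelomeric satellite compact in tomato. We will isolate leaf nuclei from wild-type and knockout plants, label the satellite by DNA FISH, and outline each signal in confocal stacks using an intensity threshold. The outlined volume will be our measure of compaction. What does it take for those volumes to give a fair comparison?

Most people would optimize fixation on wild type and apply it to the knockout. Consider what the threshold measures, though. A locus with N probe sites, detected with efficiency e across volume V, has brightness proportional to eN/V. It vanishes below the threshold, so a blank could mean fewer sites, poorer detection or a larger volume.

Fixation might reduce e only in a mutant, or reduce it everywhere while only the diffuse locus disappears. Either way, success in wild type cannot validate the mutant.

Routine formaldehyde does hide a male sex chromosome repeat in Marchantia lacking NMCP, and 0.1% restores it. The cause is unresolved, and tomato needs its own check.

We therefore hold N constant and vary fixation. Split each genotype's harvest between routine and 0.1% formaldehyde, matching time and temperature. Hybridize and image together with a no-probe control, scoring detection and extent. For a persistent blank, test the target's presence on chromosome spreads.

Retain routine fixation if both genotypes label well and 0.1% shows nothing extra. If 0.1% reveals more signal in intact nuclei, measure both genotypes that way.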